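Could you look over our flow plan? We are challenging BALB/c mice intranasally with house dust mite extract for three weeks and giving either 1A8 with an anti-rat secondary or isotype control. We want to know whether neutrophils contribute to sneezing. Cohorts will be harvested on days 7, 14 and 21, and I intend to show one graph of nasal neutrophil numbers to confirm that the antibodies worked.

Make that two graphs, one for Siglec-F+ neutrophils and one for Siglec-F− neutrophils, with totals alongside. This regimen can hold the former down for weeks while reducing the latter only erratically. A total hides which cells your sneezing experiment tested.

1. Give fluorescent anti-CD45 intravenously just before euthanasia to mark circulating cells.
2. Surface-stain the nasal cells, then fix, permeabilise and stain Ly6G, since injected 1A8 masks it on the surface.
3. Gate live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes. Divide them by Siglec-F using a fluorescence-minus-one control, and keep Siglec-F and CD11c out of your dump channel.
4. For each subset on each day, report percentages, absolute counts and depletion: 100 × (1 − mean treated count / mean same-day isotype count). Add confidence intervals.

If sneezing is unchanged, any subset that persisted remains a candidate. If it falls, the depleted subset is implicated, though it may not act alone. Evidence for uneven depletion is limited and varies between labs, so let your own counts establish whether it happens with dust mite.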